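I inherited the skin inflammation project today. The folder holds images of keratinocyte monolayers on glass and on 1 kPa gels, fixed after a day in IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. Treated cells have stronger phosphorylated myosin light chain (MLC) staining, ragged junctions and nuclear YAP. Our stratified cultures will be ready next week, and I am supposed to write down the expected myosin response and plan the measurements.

It is tempting to predict another increase, since it survived on soft gels. But monolayers respond that way from 0.5 to 50 kPa, while stratified epidermis can lose phospho-MLC within a day. A soft gel still leaves cells anchored to matrix, whereas suprabasal cells hold on to each other.

First, I will map both forms in untreated tissue. Phospho-Ser19 should be cytoplasmic and strongest basally, and phospho-Thr18/Ser19 should outline spinous and granular cells.

Second, I will base my prediction on that map. The cytokines weaken junctions and impair differentiation, so I expect fragmented outlines and a fall in both signals, although those explanations are unproven.

Third, I will measure mean epidermal intensity minus background, then examine individual layers and border continuity. Each model gets its own treated/control ratio. With no established fold change, I need independent pilot cultures to size the experiment.

Fourth, I will stain E-cadherin, β-catenin and keratin 10, adding a 48-hour harvest, when junctional protein loss is clear. Transcripts could miss that loss.

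Fifth, I will divide nuclear YAP intensity by adjacent cytoplasmic intensity, subtracting background from both. Nuclear entry and junction damage should appear in both models, so neither tells me which way myosin phosphorylation went.

Sixth, I will use inhibitors to separate junction effects from motor effects. Blebbistatin and Y-27632 themselves disrupt monolayer junctions and raise nuclear YAP, so I need inhibitor-only controls. KD025 at 20 μM should protect junctions and limit nuclear YAP with little change in tissue diphosphorylated MLC, though it may act off target.

Finally, I will verify stimulation through IL-8, CCL20 or IL-36γ induction and a phospho-MLC rise in parallel monolayers. If we add paraffin biopsies, I will trust pattern over brightness, because handling affects phosphoproteins.

My prediction rests largely on one immortalized line, so our pilot must test it. None of these stains measures force.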